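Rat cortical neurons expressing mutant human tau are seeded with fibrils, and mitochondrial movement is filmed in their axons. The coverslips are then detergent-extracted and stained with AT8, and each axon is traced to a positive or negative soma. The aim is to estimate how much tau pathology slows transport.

Let unaffected axons have mean speed v and affected axons v − d. Extraction preserves insoluble inclusions but can erase diffuse and punctate AT8 signal, which may be widespread in seeded P301S transgenic neurons. Suppose a fraction f of negative cells is therefore misclassified and equally slowed. Their group averages

(1 − f)v + f(v − d) = v − fd.

Subtracting the positive group's mean leaves (1 − f)d. As f approaches one, a real deficit disappears.

Two requirements follow. First, estimate v independently in unseeded tau-expressing cultures, and test the neighbours against it. A shortfall could reflect hidden pathology or network effects.

Second, reduce f. Pilot AT8 on seeded and unseeded cultures fixed in 4% paraformaldehyde before any detergent. If they separate, stain recorded cells likewise, set thresholds from unseeded neurons, and score blind as inclusion-bearing, early-pathology or apparently unaffected, inspecting the filmed axon too. If both stain strongly, as viral overexpression can cause, classify inclusions with MC1, pFTAA or extraction and omit early pathology.

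Equal impairment is an assumption. Evidence is limited and varies between labs, so check both staining and transport in these rat cells.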